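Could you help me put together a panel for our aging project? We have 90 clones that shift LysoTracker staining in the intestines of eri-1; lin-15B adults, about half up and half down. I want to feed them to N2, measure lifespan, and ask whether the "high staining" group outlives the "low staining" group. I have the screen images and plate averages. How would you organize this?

Assign the groups from staining in N2 before starting any lifespans. Many clones will simply act more weakly there, but a few may move staining the other way, even severalfold. Screen labels would put their survival curves in the wrong group.

First, image both strains in the same sessions at matched stages, including pgp-2 and glo-3 as controls for reduced gut granule signal. Compute log2(clone/that strain's empty vector) with two-sided confidence intervals.

Next, plot N2 against the screening strain, drawing the identity line and both zero axes. Look in the opposite-sign quadrants even if the correlation is good. Where the intervals lie on opposite sides of zero, repeat independently and check for stunting, arrest or damaged intestines.

Track confirmed reversals as their own class. Titrate each with empty-vector bacteria in the screening strain. A switch to the N2 direction points to knockdown depth; otherwise, compare intestinal and neuronal silencing. Neither explanation is established, and the background mutations could matter themselves.

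Finally, run lifespans using the N2 assignments, leaving unresolved clones ungrouped.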